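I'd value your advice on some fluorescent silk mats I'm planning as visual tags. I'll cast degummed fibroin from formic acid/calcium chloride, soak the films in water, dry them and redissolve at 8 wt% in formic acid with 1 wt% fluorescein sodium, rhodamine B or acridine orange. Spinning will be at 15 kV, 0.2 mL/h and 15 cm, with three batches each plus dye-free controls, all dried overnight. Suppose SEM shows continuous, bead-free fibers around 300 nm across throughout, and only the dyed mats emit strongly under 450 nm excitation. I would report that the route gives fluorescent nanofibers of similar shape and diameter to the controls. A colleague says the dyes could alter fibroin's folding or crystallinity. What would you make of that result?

I'd report it just as you propose: the route gives fluorescent, bead-free nanofibers about 300 nm across, similar in shape and diameter to the controls. Could the dyes shift fibroin's folding? They might somewhat, and SEM wouldn't reveal that. But to undermine your statement, the shift would have to change fiber shape or diameter, or abolish the emission, and you'd have measured those directly across three batches. The dye-free mats went through the same processing, so the strong emission can be assigned to the dyes. Crystallinity would matter for a claim about equal strength or degradation rate, but your description of these visual tags doesn't depend on it.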